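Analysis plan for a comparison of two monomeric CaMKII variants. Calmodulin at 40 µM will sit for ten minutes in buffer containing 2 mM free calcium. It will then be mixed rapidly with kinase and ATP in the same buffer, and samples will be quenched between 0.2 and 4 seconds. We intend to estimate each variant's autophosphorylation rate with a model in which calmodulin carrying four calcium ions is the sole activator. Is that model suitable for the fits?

Calmodulin's two lobes take up calcium at different speeds, and partly loaded forms can bind the kinase. Model choice therefore matters when calcium is limiting, at roughly 1–30 µM, and samples are taken within seconds. Under those conditions, calculating fully loaded calmodulin at equilibrium and letting only that form bind can predict about 100 times more autophosphorylation than following each lobe kinetically.

Our samples are early, but the calmodulin will be loaded before it meets the kinase, and both solutions contain 2 mM free calcium. Binding to the proteins cannot appreciably drain that supply. This is preloaded calmodulin in sustained saturating calcium, for which a model containing only the four-ion form suffices.

We will therefore treat all calmodulin as fully loaded from the moment of mixing. The model will describe its binding to kinase, the pairing of bound subunits, and phosphorylation within pairs. We will fit each variant's time course with that model and report the two phosphorylation rate constants with confidence intervals.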